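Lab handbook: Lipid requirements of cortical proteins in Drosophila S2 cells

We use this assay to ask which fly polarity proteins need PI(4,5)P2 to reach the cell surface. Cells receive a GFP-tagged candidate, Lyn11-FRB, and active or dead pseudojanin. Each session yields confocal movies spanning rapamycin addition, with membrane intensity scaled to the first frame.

1. Image the candidate with and without Lyn11-FRB at matched expression. The anchor may itself lower localization, though evidence is limited.
2. Compare unnormalized 100 × M/(M + C), using mean membrane (M) and cytosolic (C) intensities. First-frame scaling erases any earlier loss, and dead-enzyme controls share it.
3. Retest nonresponders without the anchor, comparing active 5-phosphatase IV, inactive enzyme and candidate alone after roughly 14 hours. A lowered baseline leaves little to release, so it can mimic lipid independence.
4. Verify depletion in separate reporter wells, because fly cells may need different timing.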